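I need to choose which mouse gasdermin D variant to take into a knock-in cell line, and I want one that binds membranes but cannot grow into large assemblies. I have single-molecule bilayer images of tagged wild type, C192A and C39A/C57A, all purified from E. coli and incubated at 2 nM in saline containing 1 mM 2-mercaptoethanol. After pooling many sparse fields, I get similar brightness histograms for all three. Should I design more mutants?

Remove the 2-mercaptoethanol and remeasure spots per area before rejecting either mutant. Millimolar reductant can keep nanomolar gasdermin D from staying on membranes, so your wild-type reference may itself be impaired. Pooling fields cannot recover protein that washed away.

Divide the reductant concentration in each protein and caspase stock by its dilution factor, and desalt where necessary. Incubate cleaved variants for an hour with phosphatidylcholine liposomes carrying 1 mol% PI(4,5)P2, then form bilayers. Add uncleaved and 1 mM reductant controls, because the effect has not been consistent across laboratories and you should confirm it.

Once binding is established, fit brightness to monomer multiples with a dark-tag correction. Include 20 nM, since even wild type gives mainly dimers and trimers at 2 nM. Also test preformed bilayers, where both mutants can bind normally yet stall.

Assess existing acylation by blocking with N-ethylmaleimide, treating with or without hydroxylamine, capturing thiols and blotting wild type beside C192A. Bacterial expression does not exclude it.

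Choose a variant with normal density, small assemblies and poor liposome leakage.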